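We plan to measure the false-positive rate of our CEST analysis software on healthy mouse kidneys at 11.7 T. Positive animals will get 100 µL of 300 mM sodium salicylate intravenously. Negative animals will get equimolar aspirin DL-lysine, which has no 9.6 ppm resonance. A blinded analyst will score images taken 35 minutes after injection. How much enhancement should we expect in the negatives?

Your control is defined by how it behaves before it enters the animal, and it is one metabolic step from your positive agent. When such a step is fast, the inactive compound becomes a second source of the active one. It needn't even be a weaker source, because the two may reach tissues in different amounts.

Blood and liver esterases convert aspirin to salicylate within minutes, and your scan falls within the 30–40 minute peak for both agents. The software would be blamed for false positives while detecting real salicylate, and you might suspect that the groups had been swapped.

Expect your negatives to be the brighter group, at something like 15% contrast against 5%. The ratio is approximate, as it rests on few animals. Aspirin's looser binding to albumin may improve its delivery, but that is untested.

Use injections of saline, matched for volume and osmolality, as your negatives, and process them with the same baseline subtraction. They should stay near baseline. If you want a strong positive, reassign aspirin DL-lysine to that role, dissolving it freshly at about 98 mg/mL and first checking that your mice tolerate the dose, which is around 240 mg/kg of aspirin.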